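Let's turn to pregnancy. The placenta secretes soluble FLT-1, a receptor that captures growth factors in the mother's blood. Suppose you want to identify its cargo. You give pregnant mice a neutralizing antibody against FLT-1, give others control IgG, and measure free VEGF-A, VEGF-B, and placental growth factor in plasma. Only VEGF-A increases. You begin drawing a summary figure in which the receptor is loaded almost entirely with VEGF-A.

A receptor biochemist would notice that you have trusted one antibody to release three different ligands. Setting turnover aside, each increase is about the bound pool times the fraction displaced. If that fraction is near zero, even an enormous pool stays invisible. Overlapping binding sites do not make the fractions equal, and neither does the word "neutralizing."

So you measure displacement for each ligand. Coat a plate with recombinant FLT-1 and block it. Add ligand, say 2 ng/ml, for two hours at room temperature. This order matters most, because putting antibody in first tells you only whether it prevents binding.

Now incubate for about six hours with ligand alone, ligand with isotype IgG, or ligand with your antibody. Hold the ligand concentration steady, and vary the antibody around its expected plasma level. Wash, add biotinylated anti-ligand antibody and then streptavidin-HRP, and make sure the signal is clear without saturating. Subtract background. One minus the ratio of antibody signal to isotype signal is your fraction displaced.

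Next, examine each ELISA. Antibody spiked into the standards should leave the curve alone. Excess receptor should push the signal toward background, with a free fraction near Kd / (Kd + R), where R is the molar concentration of receptor sites. Passing these checks tells you nothing about displacement.

Now return to your mice. Displacement with a rise supports sequestration, though the pool size is unknown. Displacement without a rise suggests a small pool or quick clearance. Without demonstrated displacement, a flat value settles nothing. You then need a proven displacer, a direct measurement of complexes, or receptor depletion. Knockdown aimed at the soluble isoform's unique region also distinguishes it from membrane FLT-1, which an antibody against their shared ectodomain cannot do.

The evidence for selective release is limited to one antibody on immobilized receptor. Its mechanism and extent in tissue are unknown, so run the plate with your own reagents.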